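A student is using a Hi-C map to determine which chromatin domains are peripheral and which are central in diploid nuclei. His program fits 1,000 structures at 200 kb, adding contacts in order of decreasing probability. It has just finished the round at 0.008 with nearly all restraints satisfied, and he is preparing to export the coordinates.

Question 1. Is the population ready for measuring radial positions?

No. He should extend the interchromosomal rounds to about 0.002, repeating contact assignment and coordinate optimization until each round converges. The intrachromosomal limit is a separate choice. Satisfied restraints show that the included contacts fit, but reveal nothing about those still missing.

Question 2. How many structures contain a contact of probability 0.002, and why bother with it?

About 1,000 × 0.002 = 2 do. One such contact hardly matters, but rare contacts are so abundant that they collectively place the chromosomes. Without them, domains lie at the wrong depths and A and B compartments mix too much, although local folding may look fine.

Question 3. How can he tell whether the extended model is trustworthy?

He should compare radial profiles and compartment segregation among the closing rounds and among independent runs. If rounds disagree more than runs, cutoff dependence remains. He also needs unfitted DamID, TSA-seq or microscopy, because 0.002 comes from clean simulated data and is not established for noisy libraries.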